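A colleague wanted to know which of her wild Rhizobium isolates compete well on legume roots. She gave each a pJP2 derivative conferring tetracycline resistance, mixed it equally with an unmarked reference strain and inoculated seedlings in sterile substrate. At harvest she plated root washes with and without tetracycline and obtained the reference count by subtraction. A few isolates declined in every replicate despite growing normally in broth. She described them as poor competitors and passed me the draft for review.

A colony appears on her tetracycline plates only if a cell both survived on the root and kept its plasmid without selection. The RK2 par genes in pJP2 do not guarantee the latter. Most wild isolates keep such plasmids, but some lose them readily, perhaps a quarter on limited evidence. Normal growth and agreement among replicates cannot exclude this.

Her subtraction makes matters worse, because it credits every plasmid-free cell to the reference. If a fraction r retains the plasmid, an equal competitor shows an index of r/(2−r), so half retention looks like a threefold disadvantage. I asked for the following work, above all the plant controls and colony identification.

1. Grow each marked isolate alone for about 20 generations without antibiotic, plate nonselectively and patch at least 100 colonies onto tetracycline. The fraction that grows is its retention.
2. Measure retention again on singly inoculated plants at the original harvest age, since broth values may not hold on roots. Watch for unstained or partly stained nodules too.
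3. Where loss occurs, identify sensitive colonies from the mixtures by strain-specific PCR or genomic fingerprinting. Patching cannot separate them from the reference, and competition against the parent would confound loss with fitness cost.
4. If typing is impossible, approximate the true count as the resistant count divided by the plant r, before subtracting. Calculate [p/(1−p)]/[p₀/(1−p₀)] from the corrected final and initial shares, p and p₀. Retest badly affected isolates with a chromosomal marker validated against the parent.
5. Compare with nodule occupancy. High occupancy despite low root counts suggests loss, although colonisation and nodulation can differ. Because her reference has no stain marker, she cannot assign unstained nodules by colour.

Where retention on plants is near 100%, her conclusion stands. Elsewhere she should attribute to loss only as much of the decline as her measurements support.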